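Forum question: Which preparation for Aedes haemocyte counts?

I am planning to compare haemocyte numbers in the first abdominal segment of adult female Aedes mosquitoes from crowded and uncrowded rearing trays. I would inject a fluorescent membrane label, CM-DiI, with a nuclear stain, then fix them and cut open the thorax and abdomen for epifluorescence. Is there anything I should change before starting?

Best answer: I would count before cutting. In female Anopheles gambiae, dissection can lower first-segment counts and make thoracic cells harder to pick out. Damaged flight muscle can acquire CM-DiI, and my money is on that fluorescence covering up nearby cells. In Aedes, treat the loss as something to expect and check.

Take off the head, legs and wings after fixation, set the body dorsal side up, and count through the cuticle at 200–400×. Accept only cells with both labels. The Anopheles size window is 9–18 µm, so confirm that it suits yours. Also check visibility in both rearing groups, because dark cuticle or scales could hide cells.

If intact counting proves laborious, count about 15 females unopened, then dissect and recount those same animals, watching for muscle that has become stained. Counts that hold after dissection would change my mind, and you could then dissect both groups. A drop would keep me with the closed preparation. Until you have that result, count segment one intact in everyone.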